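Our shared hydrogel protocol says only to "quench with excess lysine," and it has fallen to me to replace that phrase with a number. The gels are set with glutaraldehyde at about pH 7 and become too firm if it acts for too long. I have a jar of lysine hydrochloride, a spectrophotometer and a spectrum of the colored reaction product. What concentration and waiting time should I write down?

What I need is speed during the first minutes, and eventual completion is a separate question. "Excess" suggests that more is always quicker. Yet 200 mM from this jar also delivers 200 mM chloride, and salt can hold the reaction back. In dilute phosphate with around 15 mM glutaraldehyde, coloration tends to be quickest near 50 mM, while 200 mM can trail even 20 mM. That pattern is not established across conditions, so I should measure ours.

1. I will reproduce our bath without the light-scattering gel, keeping its aldehyde content, buffer, salts and temperature. Replicate tubes will receive pH-adjusted lysine at 20, 50, 100, 150 or 200 mM, and I will verify that the pH stays put.
2. To test salt before any fancier explanation, I will supplement extra 50 mM tubes with 150 mM NaCl. A shift toward the top dose's curve would implicate salt without singling out chloride.
3. I will log absorbance at 437 nm, minus baseline, at five-minute intervals through minute 30, and again at hours one and 24.
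4. Every curve gets converted by X(t) = A(t)/A∞, with a single A∞ taken from the high doses' common plateau. A weak dose may stop short, so its own plateau would mislead me.
5. I will subtract the cross-linking period from the total time the gels tolerate, and select whichever dose reaches the highest X in what remains. I will keep needless salt out, including the chloride from titrating free-base lysine with hydrochloric acid.
6. I will try that dose on actual gels, wash them, and see whether their firmness holds steady. Diffusion could make their interiors lag behind my tubes.

For now I will write "50 mM, 30 minutes, then wash," marked as provisional, with a warning that some cross-linking continues during the quench. Slower yellowing need not mean slower capture, since some adducts have no color. Before these gels meet cells, I will measure leftover aldehyde independently and believe that measurement if the two conflict.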